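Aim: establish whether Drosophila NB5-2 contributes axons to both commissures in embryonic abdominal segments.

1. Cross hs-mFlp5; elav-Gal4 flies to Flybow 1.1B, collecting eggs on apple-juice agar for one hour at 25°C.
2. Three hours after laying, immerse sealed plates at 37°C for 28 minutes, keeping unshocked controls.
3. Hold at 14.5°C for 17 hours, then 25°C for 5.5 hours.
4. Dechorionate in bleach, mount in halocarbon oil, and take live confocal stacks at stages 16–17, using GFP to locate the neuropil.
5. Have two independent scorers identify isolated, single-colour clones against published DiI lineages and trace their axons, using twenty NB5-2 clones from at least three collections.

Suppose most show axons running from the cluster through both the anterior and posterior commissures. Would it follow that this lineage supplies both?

Whether the inference holds depends on when the label is generated and whether the traced axons belong to one lineage. The embryos are three to four hours old at the shock, around the time early neuroblasts such as NB5-2 delaminate. Recombinase takes time to accumulate and may persist through several divisions, so some clones will omit early progeny. That could conceal a projection, but it could not create one, and the proposed result is positive.

The temperature schedule also appears workable. Development at 14.5°C runs at roughly a third of its rate at 25°C, so seventeen hours contributes about six. Adding the initial age, the shock and the final 5.5 hours gives roughly fifteen hours of equivalent development, consistent with stage 16. Both commissures have formed by then, and the new fluorophores have had many hours to mature. Residual default GFP would not erase the switched colour.

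The strongest alternative is that two neighbouring lineages acquire the same colour, each supplying one commissure. Flybow has few colours, so this can happen. However, if a particular colour marked roughly two percent of neuroblasts, an illustrative figure, six neighbours would give about a one in ten chance of a match. Much denser labelling would make isolated clones scarce. Merged clusters would also tend to have the wrong size or position, so they are unlikely to explain most of twenty accepted clones. Tracing axons from the cluster guards against passing fibres, and unshocked controls reveal background recombination.

Identification could be circular if it rested only on commissural pattern, but the DiI descriptions also supply cluster position, size and other projections for the scorers to match.

The experiment should go ahead as planned. The stated result would support, with fairly high confidence, that the abdominal NB5-2 lineage supplies both commissures, with a small residual risk of misidentified or merged clones. It would not imply that any individual neuron sends branches through both of them.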